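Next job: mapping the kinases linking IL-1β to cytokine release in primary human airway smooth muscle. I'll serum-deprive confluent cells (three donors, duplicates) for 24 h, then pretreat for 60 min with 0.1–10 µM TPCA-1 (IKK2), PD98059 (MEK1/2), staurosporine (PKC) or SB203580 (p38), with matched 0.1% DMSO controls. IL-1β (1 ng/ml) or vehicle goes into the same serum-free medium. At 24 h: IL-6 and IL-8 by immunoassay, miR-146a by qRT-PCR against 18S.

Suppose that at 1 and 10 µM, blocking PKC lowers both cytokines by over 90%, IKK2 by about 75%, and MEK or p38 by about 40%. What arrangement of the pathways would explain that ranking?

The tempting reading puts PKC at the top, feeding IKK2 as the major branch and ERK and p38 as smaller ones. But a fall in cytokines only reports signalling if the cells are still alive. Staurosporine is a standard inducer of apoptosis at about 1 µM, and these cells would spend 25 h in 1–10 µM after a day without serum. Extensive death and detachment are likely, enough to explain a fall of over 90%. It also inhibits a great many kinases at these doses, so even surviving cells would say nothing specific about PKC. DMSO controls won't correct for this, and normalising to 18S won't rescue miR-146a measurements from dying cultures.

The other three compounds are generally tolerated at these concentrations, so their partial effects are plausibly real pathway blockade. Even so, percentage inhibition cannot order kinases in a cascade.

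I'll replace staurosporine with a more selective PKC inhibitor, such as Gö6983 or sotrastaurin at about 1 µM, confirm that it blocks a phorbol ester response, and measure viability and cell number at 24 h for all treatments. Ordering will need early readouts, such as IκBα loss and ERK and p38 phosphorylation at 15–30 min.

The ranking therefore supports no hierarchy. It suggests a major IKK2 contribution and smaller MEK and p38 contributions, while the apparent PKC effect most likely reflects cell death and broad kinase inhibition, leaving PKC's role unknown.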